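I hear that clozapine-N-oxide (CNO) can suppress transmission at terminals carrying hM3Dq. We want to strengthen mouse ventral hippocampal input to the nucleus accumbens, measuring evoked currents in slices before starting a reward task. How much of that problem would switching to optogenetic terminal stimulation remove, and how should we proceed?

Calling the switch a complete fix would overstate it. Light is the first alternative to try, but it needs validation and may recruit collaterals, so I can't promise a fraction.

Suppression by about a third occurs at rat ventromedial prefrontal inputs in amygdala slices, and results differ across labs, so check your synapse first. Record evoked currents before and during 10 μM CNO, alternating identically timed hM3Dq and receptor-free slices. Keep hM3Dq if currents rise only with the receptor, and otherwise start validating optical stimulation.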